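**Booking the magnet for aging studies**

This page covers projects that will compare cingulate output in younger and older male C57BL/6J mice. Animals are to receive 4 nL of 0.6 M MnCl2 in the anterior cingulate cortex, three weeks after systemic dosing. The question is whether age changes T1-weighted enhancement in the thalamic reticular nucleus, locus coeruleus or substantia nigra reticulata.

Each image reflects the manganese present at that moment. The reticular nucleus and locus coeruleus brighten by 6 h and dim by 24 h, while the nigra keeps gaining.

1. Book scans before injection and at 30 min, 6 h and 24 h, since an early age difference could disappear overnight.
2. Compare ages at both delayed times, dividing normalized intensities by their 30 min values, as age might shift timing.
3. Interpret fourth-ventricle neighbors cautiously. The fading is unexplained, and their early signal may involve cerebrospinal fluid leakage.
4. Keep the 6 h slot unless every target is known to hold or gain.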